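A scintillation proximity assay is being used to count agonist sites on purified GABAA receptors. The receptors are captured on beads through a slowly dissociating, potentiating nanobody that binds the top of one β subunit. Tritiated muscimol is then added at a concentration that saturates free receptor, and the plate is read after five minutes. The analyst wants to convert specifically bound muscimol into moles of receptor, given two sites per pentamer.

Bound ligand is B = R(θu + θc), where R is the amount of receptor and θu and θc are the occupancies on the uncontacted and contacted β subunits. Dividing B by two assumes that both equal one.

Capture, however, exposes the receptor to the potentiator first. By favoring the agonist-bound shape, it may remotely close the contacted subunit's empty pocket. In a simple model where that pocket is accessible for a fraction p of the time,

θc(t) = θeq[1 − exp(−kt)], with k = p·kon·[A] + koff.

Here θeq is equilibrium occupancy, [A] is free muscimol, kon is the open pocket's association constant and koff is the effective release rate. When kt is much less than one, θc stays near zero. B then approaches R, so B/2 undercounts receptors by about half.

Therefore incubate with muscimol before capture, keep it present, and only then use R = B/2. Evidence for such exclusion is sparse and entry rates are unmeasured, so run both orders with matched capture times. A capture-first deficit that shrinks with longer incubation supports it.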